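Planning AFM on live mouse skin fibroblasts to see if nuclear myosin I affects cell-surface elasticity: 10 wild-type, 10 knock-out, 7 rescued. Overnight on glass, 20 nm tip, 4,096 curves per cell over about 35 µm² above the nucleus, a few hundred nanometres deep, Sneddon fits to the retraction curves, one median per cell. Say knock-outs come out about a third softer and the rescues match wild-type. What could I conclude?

The Sneddon model describes a cone pressed into a thick, uniform, elastic, non-adhesive solid, much like a block of rubber. A fibroblast departs from that in two ways that matter here.

First, it is layered. The nucleus lies beneath your map, so losing a nuclear myosin might soften the nucleus while leaving the surface unchanged. However, a sharp tip at this depth has a contact radius of roughly 100 nm, and the strain is concentrated within a few hundred nanometres of it. The membrane, cortex and cytoplasm above the nucleus are roughly a few hundred nanometres to a micron thick, so the nucleus can contribute, but the cortex should dominate. To lower the median by a third on its own, the nucleus would probably have to soften severalfold or sit unusually close to the surface across most of the map. That is possible, but it is the less likely explanation. You can check by fitting the shallowest 100 to 150 nm of the approach curves, where a nuclear effect should fade and a surface effect should persist.

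Second, cells are viscous and sticky, and retraction curves include both relaxation and adhesion. These shift the absolute modulus, but at the same speed and force much of the bias is shared between lines. Producing your whole difference would take a substantial change in adhesion or hysteresis that is specific to the knock-out, which would be visible in the curves you already plan to collect.

You could reasonably conclude that losing nuclear myosin I lowers the apparent stiffness of the cell surface over the nucleus by about a third, with the rescue tying the change to the protein rather than to a quirk of the line. Report it as a relative difference in apparent modulus. It would not tell you whether the protein acts through membrane tension, cortical actin or gene expression.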